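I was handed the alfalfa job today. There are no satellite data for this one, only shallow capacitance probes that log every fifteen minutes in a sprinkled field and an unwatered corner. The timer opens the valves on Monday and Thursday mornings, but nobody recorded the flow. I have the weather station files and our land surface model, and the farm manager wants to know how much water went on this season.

My first thought is to average the probes by week and fit a constant input. Wouldn't averaging remove the timing? It removes the question of when I sample, but pulses can raise the model's mean moisture itself, probably because less evaporates. My constant run would sit too dry and demand extra water. If 0.01 cm³/cm³ can move the answer by a fifth or more, I can't ignore that. The excess might be around a third here, or half with daily morning watering.

So I need the timer settings in every run. I'll check probe–model offsets in the dry corner, then try 100 amounts per three-week window. I'll thin the readings to one a day to limit correlated errors and weight runs by exp(−Σ(observed − simulated)²/(2σ²)), with σ the probe error standard deviation. Then I'll normalize, take rain off the weighted mean input, and resample states for the next window.

Labs disagree about this effect, and those sizes may not transfer to my field. I'll first simulate a known Monday–Thursday supply and retrieve it both ways, comparing seasonal sums, since correlation could look excellent either way.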